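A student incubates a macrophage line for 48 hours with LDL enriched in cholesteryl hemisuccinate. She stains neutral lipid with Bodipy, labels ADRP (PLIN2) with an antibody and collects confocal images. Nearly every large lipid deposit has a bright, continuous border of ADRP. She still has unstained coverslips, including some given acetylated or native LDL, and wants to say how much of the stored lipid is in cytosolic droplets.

**Question 1. Do the ADRP borders establish that these are droplets?**

They do not. With this load, ADRP can form convincing rings around lipid that other evidence places in endolysosomes. Counting every ring could misassign most of the lipid.

**Question 2. What should she measure?**

She should test the ringed structures themselves for a lysosomal membrane by staining LAMP-2, ADRP and Bodipy together. In single confocal slices, LAMP-2 intensity peaks on both sides of a Bodipy core indicate an endolysosome, whatever ADRP shows. Her threshold should leave droplets in the acetylated LDL control negative. She then divides the volume of ADRP-positive structures lacking LAMP-2 rings by each cell's total Bodipy volume, listing double-positive and unresolved structures separately.

**Question 3. What can she claim before doing this?**

She can report "ADRP-decorated neutral lipid structures," with the compartment unassigned but probably endolysosomal. The evidence comes from one cell line and results elsewhere are mixed, so she should check her own cells, ideally also by electron microscopy for a surrounding bilayer.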